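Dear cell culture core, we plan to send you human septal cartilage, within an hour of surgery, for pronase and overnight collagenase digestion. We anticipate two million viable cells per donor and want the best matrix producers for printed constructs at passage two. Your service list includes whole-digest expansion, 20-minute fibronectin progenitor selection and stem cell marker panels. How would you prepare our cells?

People usually worry about viability in transit, but delivery within an hour makes that unlikely to matter. The choice turns on whether a convenient sorting trait tracks the performance you need. If the trait is common among ordinary cells, sorting reduces your numbers while barely changing their quality.

Fibronectin binding can be that common in septum, where about 55% of fresh cells can attach, against roughly 10% in articular cartilage. You could lose nearly half your cells for no gain, and our panel would still look impressive, because CD44 and CD90 rise in culture regardless of selection.

We suggest unsorted digest as the default. Attached cells have shown no advantage over it in growth or matrix, though the evidence is limited and other labs report mixed outcomes. To check, order a three-way comparison for your first several donors. We would reserve an unsorted aliquot, select the remainder, allow for 35–70% attachment and keep the unattached cells too. At passage two, compare all three for glycosaminoglycan after 21 days in alginate. Add collagens I and II and bone, fat and cartilage differentiation, as findings are inconsistent on collagen and on unattached cells' potential. Switch to selection only if its matrix is reproducibly better.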